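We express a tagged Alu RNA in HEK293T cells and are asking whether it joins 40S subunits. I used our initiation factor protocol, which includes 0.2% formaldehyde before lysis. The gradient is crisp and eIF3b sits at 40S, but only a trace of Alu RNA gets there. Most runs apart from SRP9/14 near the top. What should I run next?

Run a stronger fixation series, since a dose that holds eIF3 can still let this RNA escape. Use 0, 0.5, 1, 2 and 3% formaldehyde for 10 minutes at room temperature, with 2% as your provisional choice. After quenching, sonicate on ice to break the toughened cells; their polysomes will survive. Plot the proportion of Alu RNA at 40S and beyond against dose. Stop at the plateau, or just before lysis deteriorates, and tolerate the less crisp profile. Check that SRP9/14 now accompanies the RNA while eIF3b remains concentrated at 40S.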